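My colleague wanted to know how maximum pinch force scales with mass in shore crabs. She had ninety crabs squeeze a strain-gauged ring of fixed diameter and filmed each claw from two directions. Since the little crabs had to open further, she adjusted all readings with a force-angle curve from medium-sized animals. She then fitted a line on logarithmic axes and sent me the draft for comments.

Using one curve for everyone is the customary adjustment, but it assumes that claws of all sizes are strongest at the same opening. If the optimum narrows with growth, small crabs may already be near theirs, while large crabs grip the ring well below their best angle. Her adjustment could then flatten a slope that needs steepening. I recommend this revision.

First, test each size class on several ring diameters so that angle and mass can be separated. Locate the hinge axis, contact point and opening angle on video.

Second, standardise the readings. Divide by the cosine of the misalignment between pinch and gauge axis, multiply by the ratio of contact to fingertip out-lever, both perpendicular to the hinge, and calibrate each ring for loading position.

Third, dissect or scan a claw per class. Record closer muscle volume V and out-lever Lo, and calculate how fibre length L, pennation φ and effective in-lever Li change as the finger rotates. Predicted force is

F = σ exp[−β(1 − L/Lopt)²] × (V/Lopt) × cos φ × Li/Lo,

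where Lopt is optimal fibre length, and peak stress σ and shape β come from this crab or a near relative.

Fourth, and most importantly, let each class have its own angle at which L equals Lopt. Estimate it by nonlinear least squares, ideally from at least eight crabs within about 25% of the reference specimen's mass. Regress the estimates on mass before deciding whether they can be merged.

Fifth, express each curve as a fraction f of its maximum, divide the standardised forces by f, and refit. The exponent moves by minus the slope of log f on log mass, which could be either way.

Finally, confirm that scatter drops, that no angle trend remains in the residuals, and that sparse classes do not drive the shift.

Size-dependent optima have been inferred in one ant species, and crabs may differ. She should state that the model assumes maximal effort, negligible passive forces and size-independent σ and β, and that fitting well does not independently validate it.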